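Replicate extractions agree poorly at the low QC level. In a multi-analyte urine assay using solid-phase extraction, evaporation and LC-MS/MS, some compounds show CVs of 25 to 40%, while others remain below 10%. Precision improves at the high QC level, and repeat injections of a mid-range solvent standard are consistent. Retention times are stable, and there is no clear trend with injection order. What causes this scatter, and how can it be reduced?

The likeliest cause is variable loss of the affected compounds during preparation, especially by adsorption, which takes a larger fraction at low concentrations. Background contamination and weak or suppressed signals can look similar.

To distinguish them, inject one pooled low QC extract six times, then compare six low QCs spiked before extraction with six blank extracts spiked afterwards. Include unspiked urine and procedural blanks.

1. If only samples spiked before extraction scatter, preparation is responsible. Use low binding tubes, evaporate at 30 to 35 °C with about 10 µL of DMSO as a keeper, and reconstitute with as much organic solvent as peak shape allows. If scatter persists, check the SPE load, wash and a second elution for lost analyte. For large losses, try another eluent or sorbent on the whole panel, since even general purpose polymeric sorbents can differ sharply in recovery of some acidic, phenolic or very polar compounds.

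2. If repeat injections scatter too, the signal is marginal. Check integration, schedule transitions for longer dwell times with 12 to 15 points per peak, or extract more urine.

3. If blanks contain variable peaks, trace the contamination through solvents, cartridges and evaporator needles.

4. If both spiked sets scatter but reinjections and blanks are fine, suspect variable suppression. Strengthen the wash or adjust the gradient.

Matching labelled internal standards, added before extraction, are the best general correction for losses and suppression. If CVs still exceed 20%, raise the quantification limit for those compounds.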